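A microbiologist would naturally assume that cutting off a sugar's supply is as good as preventing its attachment. Yet colicin N, an antibacterial protein that needs certain surface sugars, makes a supply mutant leak potassium almost normally, while an attachment mutant doesn't leak. Possibly enough sugar still reaches the surface to bind a small dose.

Cell biologists make a similar bet on mouse fibroblasts carrying large T, a protein that inhibits the damage regulator p53. Give those cells severe, lasting DNA damage and p53's target genes can come on anyway, probably because a strong signal overcomes the restraint.

In both fields, something hindered has been counted as something gone. Now try a case from gut physiology.

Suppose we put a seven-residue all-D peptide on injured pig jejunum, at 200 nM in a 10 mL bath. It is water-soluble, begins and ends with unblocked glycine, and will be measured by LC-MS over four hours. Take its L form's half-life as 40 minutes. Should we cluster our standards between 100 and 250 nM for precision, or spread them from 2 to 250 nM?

Clustering assumes that the modification has stopped breakdown altogether. Like the supply mutation or large T, it may leave a remainder, and here hours of contact with peptidases let that remainder add up. Our late samples would drop below the lowest standard.

So spread the standards. Glycine is achiral, and those free ends can still be trimmed despite their D neighbours. Provisionally double the L half-life to 80 minutes, which predicts 25 nM at four hours, before quench dilution. That factor is empirical, and laboratories disagree, so check it with several pilot samples in the first 160 minutes. Include fragments missing either glycine or both, because the D form's main product may differ from the L form's.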